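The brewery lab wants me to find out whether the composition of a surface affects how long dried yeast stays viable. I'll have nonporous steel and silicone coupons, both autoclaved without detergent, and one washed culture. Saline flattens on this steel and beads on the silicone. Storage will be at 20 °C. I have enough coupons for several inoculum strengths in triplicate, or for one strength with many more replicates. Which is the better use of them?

Detergent residue would normally top the list of worries, but none is used on these coupons. I keep coming back to the shapes of the drops. If one test condition gathers a sample together and the other disperses it, the conditions differ in packing as well as in identity. Replication only makes that mixed difference more precise.

At one strength, the yeast would sit more densely on silicone. For viruses dried on glass, higher density means markedly longer survival. I don't know that yeast on these materials behaves likewise, but if it does, I'd blame silicone's composition for a consequence of beading, and the brewery might change fittings for the wrong reason.

I'll take several strengths, chosen so that viable cells per wetted area match across the materials. Equal drops of one suspension won't achieve that. First I'll photograph 2 µL drops with a scale and measure their footprints. Then I'll pick a density several logs above detection and another tenfold lower, and make each suspension to target density × footprint / volume. Total cell numbers and drying times will differ, so both go in the report. With temperature and humidity fixed, I'll follow counts down to a common detection limit and plot log survival time against log density. If steel and silicone lie on one line, packing probably explains their difference. If they separate at the same density, I'll have grounds to investigate the materials themselves.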